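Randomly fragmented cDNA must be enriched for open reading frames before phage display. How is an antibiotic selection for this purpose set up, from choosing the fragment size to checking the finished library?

Clone the fragments between a signal sequence and a beta-lactamase lacking its own, so that ampicillin resistance requires read-through. Use a chloramphenicol-resistant backbone with the empty site out of frame.

- Shear normalized, random-primed cDNA to 100 to 300 bp for epitopes or 300 to 800 bp for domains. Shorter fragments more often stay open in the wrong frame.
- End-repair, ligate and electroporate, remembering that at most one random insert in 18 has the correct orientation and both junctions in frame.
- Titrate ampicillin from about 10 to 100 µg/mL with in-frame and frameshifted controls. Choose the lowest dose that separates them, since higher doses cost diversity.
- Select on large plates at 28 to 30°C, avoiding liquid culture and crowding because released enzyme rescues neighbors. Expect a few percent survival relative to chloramphenicol alone. Much more suggests leaky selection.
- Scrape, freeze aliquots and move the inserts into the phagemid in the same frame, with tenfold coverage. Alternatively, a lox-flanked marker can be excised with Cre.

Sequence 48 to 96 clones, aiming for about 90% open inserts, then deep sequence to assess diversity, size and the fraction in the native frame. Keep an unselected sample for comparison and backup.

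If selection loses too many genes, try hyperphage rescue, which enriches open frames by making infectivity depend on the pIII fusion.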